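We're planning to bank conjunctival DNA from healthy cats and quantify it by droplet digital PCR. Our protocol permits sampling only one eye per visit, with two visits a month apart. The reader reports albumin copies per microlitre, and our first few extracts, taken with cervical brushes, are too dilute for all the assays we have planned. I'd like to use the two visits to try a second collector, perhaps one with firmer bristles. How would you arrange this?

Every albumin copy your reader counts comes from material that was contacted, detached, carried away and released into the extract. Firmer bristles mainly assist detachment, so they need not raise the count. Make your second collector a small, soft flocked swab, which can deliver roughly five times the DNA of a cervical brush from healthy cat eyes.

Run a crossover, randomising which device each cat receives first. Omit infected cats and inflamed eyes, and keep storage time, extraction and elution volume constant. Measure duplicates and correct for dilution to obtain copies per extract.

For each cat, compute d = log₂(swab copies/brush copies). If these values look normal, test their mean against zero with a t-test, and report 2^(mean d) as the yield ratio. Allow about 8 × (SD of d/target difference)² + 2 cats for 80% power, where a target of 1 means twofold. Check that sampling order has no evident effect.

The expected gain rests on a narrow range of products, so let your own ratio decide the purchase.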